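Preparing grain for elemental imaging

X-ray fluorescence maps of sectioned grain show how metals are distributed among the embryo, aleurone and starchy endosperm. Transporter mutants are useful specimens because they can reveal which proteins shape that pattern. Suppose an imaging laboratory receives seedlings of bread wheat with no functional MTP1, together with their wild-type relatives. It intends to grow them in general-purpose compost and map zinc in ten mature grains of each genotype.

Obtaining the specimens requires special culture. In this mutant, zinc escapes storage in the nodes and sterilises both sexes, even in unamended compost. Soil half as rich in zinc also leaves selfed ears empty.

Rinse all soil from the young roots, replant both genotypes in equal volumes of sand and perlite, and provide full nutrients with only 0.005 µM zinc three times weekly until ripening. The resulting maps describe zinc-restricted grain. Because the evidence is confined to one cultivar, confirm grain set before reserving instrument time, and do not assume other cereals behave alike.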